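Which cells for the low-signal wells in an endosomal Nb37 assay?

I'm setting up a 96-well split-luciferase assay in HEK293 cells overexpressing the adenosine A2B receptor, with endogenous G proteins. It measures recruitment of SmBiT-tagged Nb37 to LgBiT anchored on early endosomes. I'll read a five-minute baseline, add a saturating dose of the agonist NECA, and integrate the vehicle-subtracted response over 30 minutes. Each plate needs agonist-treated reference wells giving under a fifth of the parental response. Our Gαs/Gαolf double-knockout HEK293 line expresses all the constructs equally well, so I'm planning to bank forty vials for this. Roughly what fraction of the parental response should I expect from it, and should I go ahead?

Start with what makes light in this assay. Anything that brings Nb37 to the endosome surface will count, so the knockout gives a low signal only if nearly all of that recruitment depends on Gαs or Gαolf. It helps to check what each component might do besides its intended job.

The luciferase fragments have a weak affinity for each other, but that background should disappear with vehicle subtraction, as should solvent effects and most substrate decay. NECA activates other adenosine receptors, although the overexpressed A2B should dominate. Unequal sensor expression could distort the comparison, but you have already ruled that out.

The receptor and nanobody need more thought. A2B couples to Gq/11 as well as Gs, and overexpression with saturating agonist favours that additional coupling. Your knockout still contains Gq/11, now with no Gs competing for the receptor. Nb37 is usually called a Gs sensor, but it recognises the alpha-helical domain of an opened G protein, and related subunits share that architecture. Being raised against Gs does not make it blind to them. Nor does strong cAMP signalling tell us which G protein dominates on endosomes. If Nb37 reports Gq/11 there, a perfect knockout could respond much like its parent, and a thirty-minute integral would collect all of that signal.

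Your reference wells only need to be reliably low, so it is safer to block the receptor, upstream of every G protein. PSB-603 has roughly nanomolar or better affinity for A2B, whereas NECA binds in the micromolar range, so a micromolar dose should withstand the competition.

I would expect the knockout to retain half or more of the parental response, possibly nearly all. That fraction is uncertain, but I think it will probably miss your limit, so do not bank the forty vials. Use parental cells pretreated with 1 µM PSB-603 as the NECA-treated reference wells, and subtract vehicle wells containing the same antagonist.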